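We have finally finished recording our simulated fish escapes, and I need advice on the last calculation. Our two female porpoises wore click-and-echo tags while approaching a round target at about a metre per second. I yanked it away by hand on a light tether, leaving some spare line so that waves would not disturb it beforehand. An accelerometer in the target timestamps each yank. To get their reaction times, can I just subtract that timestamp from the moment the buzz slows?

That subtraction could make your porpoises look twice as slow as they are. While the spare line tightens and the target pivots, perhaps for 100 ms, the sensor is active but the echoes scarcely change.

Plot each tag's echoes as range against time, with one column per click. In trials with a clean V, mark the vertex, where the shrinking distance begins to grow. Subtract that time from the moment the buzz slows. Save the accelerometer for quantifying how vigorously you yanked.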